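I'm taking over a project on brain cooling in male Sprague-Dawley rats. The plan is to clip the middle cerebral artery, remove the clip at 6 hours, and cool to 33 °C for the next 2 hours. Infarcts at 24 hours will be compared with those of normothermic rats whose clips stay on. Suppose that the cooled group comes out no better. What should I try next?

Before changing the dose, I notice that the treatment comes bundled with a late reversal of the insult, and the control has no reversal at all. Such a comparison gives only a net effect. If reversal hurts and treatment helps, the two can cancel.

For me, unclipping might enlarge the infarct while cooling pulls it back down. I'd underestimate the cooling, then waste rats on colder or longer regimens, or abandon something that works.

I can't treat the permanent infarct as the biggest possible. Spontaneously hypertensive rats can develop one about half again as large when a snare is released at 6 hours, although release at 2 to 4 hours adds nothing obvious. Barrier leakage might explain it. Other labs' findings vary, and my strain and clip are different, so I need to measure this myself.

My next experiment will keep the cooling unchanged and add normothermic rats unclipped at 6 hours, run alongside both original groups. I'll match anesthesia and feeding, check glucose before unclipping, and watch the artery refill. If the new group exceeds the permanent one, I have an overshoot. Either way, it is the group that cooling has to beat.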